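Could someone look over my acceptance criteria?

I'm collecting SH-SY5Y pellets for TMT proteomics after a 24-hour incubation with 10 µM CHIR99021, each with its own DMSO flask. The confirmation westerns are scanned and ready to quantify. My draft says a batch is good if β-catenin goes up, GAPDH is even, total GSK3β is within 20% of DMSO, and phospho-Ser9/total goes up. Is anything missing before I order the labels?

**Best answer:** Keep your first two conditions and delete the others.

The 20% window is the most damaging. In your cells, at that dose and time, CHIR99021 can deplete GSK3β in addition to blocking it, so successful treatment could trigger rejection. Replace the window with an explicit statement that a decline is permitted.

That same decline can satisfy your ratio condition while the phospho band stays exactly as it was. The drug doesn't need Ser9 phosphorylation anyway. Keep the ratio in your records, next to its numerator and denominator.

To quantify, express each of the three targets relative to GAPDH, then divide by the equivalent figure for the paired DMSO flask. Define "β-catenin goes up" using several independent pilot batches, ideally with AXIN2 induction confirmed. The threshold should clear DMSO-to-DMSO noise, admitting confirmed batches and excluding vehicle-only comparisons.

Don't swap in a compulsory GSK3β decrease, because there is no established size to expect. If your pilots show one consistently, treat it as extra support.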